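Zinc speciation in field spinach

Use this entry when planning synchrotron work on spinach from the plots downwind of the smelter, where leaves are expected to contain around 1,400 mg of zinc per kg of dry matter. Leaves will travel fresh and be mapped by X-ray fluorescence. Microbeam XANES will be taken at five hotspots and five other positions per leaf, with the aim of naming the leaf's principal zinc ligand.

1. Reserve time for bulk spectra at the same beamline before scheduling anything else. In this material, hotspots can look like zinc histidine and ground leaf more like zinc malate, even when the microbeam positions differ little. Ten matching points cannot establish the principal ligand.
2. Reference every spectrum to zinc foil and keep one set of fitting standards. The histidine complex has the lower, broader white line, but the edges are only about 1 eV apart.
3. Collect the points, keeping the leaf hydrated and comparing consecutive scans, because drying or beam damage could alter the spectra.
4. Work out the coverage, since positions bright enough to measure may miss dilute zinc. Mark them on a representative map's intensity histogram, allowing for thickness. Calculate w as the background-subtracted counts in their intensity range divided by the map total. A fraction f in that range puts the whole-leaf fraction between w × f and w × f + 1 − w.
5. Measure a broad intact area and try to fit it as a mixture of the point spectra. Failure of every mixture indicates a missed pool. To capture it, first try longer counting or summing many weak spectra.
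6. Grind that same tissue and measure again. Ground leaf is not known to give the truer answer, as grinding may transfer zinc to organic acids. A change here indicates a preparation artifact, and the intact broad-beam measurement is the first alternative to try. Agreement among points, intact area and ground tissue supports calling the points representative.
7. Keep the two scales separate in the report, because they answer different questions. Give each point as local speciation with its relative zinc loading, and name the leaf's principal ligand from the bulk spectrum.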